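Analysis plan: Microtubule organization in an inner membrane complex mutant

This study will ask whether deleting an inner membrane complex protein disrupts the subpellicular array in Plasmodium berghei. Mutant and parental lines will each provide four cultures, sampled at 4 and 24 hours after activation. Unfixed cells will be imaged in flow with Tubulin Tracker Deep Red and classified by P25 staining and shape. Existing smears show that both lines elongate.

Because the probe labels early zygotes but scarcely enters intact ookinetes, direct staining could mimic array loss. Both lines' 24-hour samples will therefore receive lysophosphatidylcholine (250 µg/mL, 2 minutes) and a wash before staining.

Labeling will be incomplete, so we will report labeled fractions and compare patterns among labeled cells. Intensity will not represent polymer content across stages, and apparent defects will require electron microscopy.

Support for this treatment is qualitative and inconsistent across laboratories. We will verify it by comparing peripheral staining in treated and untreated parental ookinetes.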